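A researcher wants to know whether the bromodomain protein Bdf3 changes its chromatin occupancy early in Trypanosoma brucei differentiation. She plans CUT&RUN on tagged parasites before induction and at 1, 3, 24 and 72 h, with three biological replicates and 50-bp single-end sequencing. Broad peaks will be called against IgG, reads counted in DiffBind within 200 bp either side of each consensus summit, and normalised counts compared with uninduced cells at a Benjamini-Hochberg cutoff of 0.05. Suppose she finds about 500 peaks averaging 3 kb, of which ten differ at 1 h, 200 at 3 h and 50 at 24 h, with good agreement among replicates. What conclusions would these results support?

Let's draw a 3 kb peak and mark the 400 bp we actually count. That is about 13% of its width, so could we be misreading the domain? If Bdf3 spread outwards or its summit moved, our window could lose reads while the domain total stayed constant. But we use the same coordinates at every time, and a reproducible redistribution is itself a change in occupancy. The window could miss changes on the flanks, and it limits what we say about whole domains, but it is unlikely to invent 200 differences. Recounting across the full peaks would separate spreading from overall gain or loss.

Next we ask what the counts are relative to. No spike-in is described, so a uniform change at all sites could be partly or wholly normalised away, and a large change at some sites could make others appear to move oppositely. That matters for direction and absolute amount. To erase the finding, though, we would need a technical shift in signal over background that recurs in all three replicates, is nearly absent at 1 h and largely fades by 24 h. Nothing given points to that, and at our cutoff we expect only roughly ten false discoveries among the 200.

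So we can conclude that Bdf3 occupancy, measured as normalised signal around peak summits, changes early in differentiation. About 2% of sites differ detectably at 1 h, 40% at 3 h and 10% at 24 h, which supports a largely transient response that is strongest at 3 h among those times. We have no 72 h result to interpret, and sites that lose significance have not necessarily returned fully to baseline. The results do not establish a change in total bound Bdf3, or that Bdf3 drives transcriptional changes or differentiation.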